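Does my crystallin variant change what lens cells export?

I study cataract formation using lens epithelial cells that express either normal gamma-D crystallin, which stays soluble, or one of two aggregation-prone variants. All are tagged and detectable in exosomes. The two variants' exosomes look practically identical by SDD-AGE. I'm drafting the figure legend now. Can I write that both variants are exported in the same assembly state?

You can say that their SDS-resistant polymers look similar. Their dimers, trimers, and other small species could be quite different, because SDD-AGE has poor resolution there and destroys anything SDS-sensitive.

To see those, cross-link while the exosomes are still intact. Put equal amounts of tagged crystallin in PBS, bring fresh glutaraldehyde to 0.005%, and hold at 37°C for 15 minutes. Quench a 15 µL reaction with 1 µL of 1 M Tris-HCl, pH 8. Now add SDS buffer, run SDS-PAGE, and blot without trimming the top. Compare how the signal divides among monomer, distinct oligomer bands, and heavier material in several preparations.

Above all, give your normal-crystallin exosomes and their donor lysate the same treatment. Soluble cargo can produce a smear inside exosomes that never appears in lysate, so a smeared variant lane proves little by itself.

These conditions rest on limited experience with a yeast protein. Try a dilution series and keep a dose that shows oligomers while normal crystallin in lysate remains monomeric. Describe the sizes as comparative, since linking can be incomplete.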